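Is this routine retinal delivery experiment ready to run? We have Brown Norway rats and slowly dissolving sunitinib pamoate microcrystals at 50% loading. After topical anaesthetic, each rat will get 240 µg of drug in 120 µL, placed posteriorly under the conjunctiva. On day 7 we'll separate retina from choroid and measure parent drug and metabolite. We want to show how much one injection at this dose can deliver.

The sampling is fine, but you are dispersing a small amount of solid over a large territory. That helps only if uptake grows faster than the losses that come with it.

In a rat, 120 µL will spread well around the globe. You gain scleral contact, while probably handing more drug to the conjunctival circulation and lymphatics. Leakage from the swollen bleb could add to the loss. Your figure is therefore likely to understate what the formulation can do.

I'd change the volume first. For these microcrystals, the same dose injected small and concentrated can give much higher retinal levels. Think of roughly 3- to 20-fold, as a provisional range resting on sparse evidence. At 80 mg/mL solids, your 240 µg needs just 6 µL. Practise that with a microsyringe, assay the output to make sure that it is reproducible, and watch each eye for reflux. If you keep 120 µL as a comparator, make it from the same concentrate by adding saline only.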